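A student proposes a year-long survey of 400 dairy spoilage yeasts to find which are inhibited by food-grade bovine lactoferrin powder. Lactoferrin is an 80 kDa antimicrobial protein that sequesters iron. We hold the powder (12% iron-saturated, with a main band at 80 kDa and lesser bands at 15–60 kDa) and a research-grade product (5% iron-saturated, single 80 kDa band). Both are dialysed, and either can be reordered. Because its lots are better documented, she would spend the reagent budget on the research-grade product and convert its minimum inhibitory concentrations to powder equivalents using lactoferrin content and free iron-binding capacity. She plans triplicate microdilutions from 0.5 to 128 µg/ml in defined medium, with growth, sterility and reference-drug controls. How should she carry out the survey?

The proposed conversion holds only if intact lactoferrin and its spare iron sites account for the activity of both products. The differences between them therefore need examining.

Iron saturation is an unlikely source of serious error. The free capacities are 88% and 95%, a difference far smaller than one twofold dilution. Salts, citrate or small preservatives could affect growth, but dialysis should have largely removed them. Lot variation is real, although documenting a different product does nothing to control it in the powder.

The bands at 15–60 kDa are harder to dismiss. They survive dialysis and appear only in the powder. They could be lactoferrin fragments or other milk proteins that purify with it. Cleavage of lactoferrin is known to expose or release cationic, membrane-damaging regions, and the basic protein fraction of milk contains other antimicrobials. Either could inhibit yeasts independently of iron, and a faint band can dominate activity if it is potent enough. The gel does not establish that these species are active, but nothing supplied shows that they are inert.

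If they contribute, a yeast could grow at 128 µg/ml of pure protein and still be sensitive to the powder. No conversion factor can recover that result, especially when susceptibility to the extra components varies among species. The growth, sterility and reference-drug controls would all pass, so a year of false negatives could go unnoticed. How often this would happen is uncertain, but the choice of material is clear, because the powder is available and is the subject of the question.

The reagent budget should go on the food-grade powder, bought as a single lot sufficient for the year, since the minor components may vary between batches. All 400 yeasts should be tested directly against it, dialysed as at present, using the planned triplicates, concentration range, defined medium and controls. Results should be reported as micrograms of that powder per millilitre, with inhibition attributed to the preparation as a whole. The research-grade product is not needed for this survey.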